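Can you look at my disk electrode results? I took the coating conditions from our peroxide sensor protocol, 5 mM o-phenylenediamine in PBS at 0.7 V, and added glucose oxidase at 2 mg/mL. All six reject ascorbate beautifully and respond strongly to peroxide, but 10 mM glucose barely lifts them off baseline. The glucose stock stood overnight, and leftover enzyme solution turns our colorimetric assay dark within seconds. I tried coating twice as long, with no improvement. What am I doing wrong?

Most likely you're trapping too little enzyme because 5 mM monomer is too dilute. That's enough to seal out ascorbate, but the film can hold very little active enzyme. Your peroxide and ascorbate results show that the disk surface and the barrier are working, and the enzyme is active in solution. The polymer insulates as it grows and stops at roughly 10 nm, so coating longer adds almost nothing.

1. Repolish two disks and recoat with 300 mM monomer, near saturation, keeping 2 mg/mL enzyme. This doesn't help in every setup, so compare their glucose responses with your 5 mM disks.
2. Rule out the test conditions. With an electrode running in air-saturated PBS and 10 mM glucose, add some fresh enzyme solution. A climbing current points to the immobilization. If it stays flat, remake the glucose and buffer, and don't purge with nitrogen, since the enzyme needs oxygen.
3. Rescue the others by putting enzyme on top. Mix about 10 mg/mL glucose oxidase, 10 mg/mL BSA and 0.125% glutaraldehyde, immediately spread 1 to 2 µL on each disk, and dry for a couple of hours or overnight in the fridge. Rinse, then recheck glucose and ascorbate. Handle glutaraldehyde in a hood.
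4. If recoating falls short and you need a thin, faster film, repolish and let enzyme adsorb from a 5 to 10 mg/mL solution for 15 to 30 minutes before adding monomer and applying the potential. Check the units per milligram on the bottle, because a weak preparation can still darken an assay quickly.

I'd try the concentrated monomer first. The overcoat is a good fallback, since it holds far more enzyme and needs no repolishing.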